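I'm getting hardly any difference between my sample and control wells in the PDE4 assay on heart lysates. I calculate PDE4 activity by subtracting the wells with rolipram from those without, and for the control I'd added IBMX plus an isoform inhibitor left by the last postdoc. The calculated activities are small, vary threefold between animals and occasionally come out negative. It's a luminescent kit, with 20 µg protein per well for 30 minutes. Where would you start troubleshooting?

I'd start with lysate amount, because 20 µg for 30 minutes may exhaust the cAMP even with inhibitor present, leaving you subtracting noise.

1. Titrate 0.1 to 10 µg for 10 and 30 minutes, with and without 10 µM rolipram. Use a cAMP standard curve to find conditions consuming under about 20 to 30%.
2. Simplify the control. IBMX already inhibits PDE4, so rolipram should add little there. Drop the inherited inhibitor and use matched DMSO for total activity, with boiled lysate as the blank.
3. Run lysate without cAMP, since tissue ATP and AMP can distort luminescent kits. Desalt if they do.
4. If the difference stays small, other cardiac PDEs may dominate. Add EGTA and 1 µM cilostamide to both wells.

Recombinant PDE4 will verify your rolipram, and a radiolabelled cAMP assay is the fallback.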